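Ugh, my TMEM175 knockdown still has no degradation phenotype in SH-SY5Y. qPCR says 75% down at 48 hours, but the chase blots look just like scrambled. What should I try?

My best bet is leftover protein, since TMEM175 can outlast its mRNA. Re-transfect on day three and chase on day six, checking protein if you have a knockout-validated antibody.

Next, the defect may only show under stress, so compare complete medium with 2 to 4 hours in EBSS. Your chase could also be blind to lysosomes, especially with cycloheximide, which suppresses autophagy.

To separate these, run both timepoints fed and starved, including scrambled cells with 100 nM bafilomycin A1. If bafilomycin doesn't slow substrate loss, switch to DQ-BSA (10 µg/mL, 4 to 6 hours).

If the assay works but the knockdown stays negative, try a CRISPR knockout pool and measure lysosomal pH ratiometrically, since 25% expression may be enough. Before calling degradation normal, try differentiated cells and a substrate that reaches lysosomes by another route, as a defect may depend on maturity or cargo.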